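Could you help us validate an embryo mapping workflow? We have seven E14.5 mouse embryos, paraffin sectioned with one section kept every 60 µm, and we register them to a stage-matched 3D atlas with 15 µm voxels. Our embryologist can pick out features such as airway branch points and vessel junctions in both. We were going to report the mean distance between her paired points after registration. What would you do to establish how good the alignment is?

Every hand-placed point carries its own error, and the distance after registration contains that error along with the software's. An expert's contribution can be several times the larger of the two, even when her repeat marks agree, because she may always favour the wrong junction or section. The evidence for this is limited and comes from brain, so check it in your embryos with a virtual specimen whose mapping you know.

Start by having her define roughly 20 points, a, spread through the atlas. Section it digitally every 60 µm at an obliquity typical of your blocks, leaving out partial end sections. Turn and displace each image at random, trying limits of 2.5° and 10 pixels before matching them to your material. Deform the images with warps from your actual embryos and vary the contrast. The saved transforms give the true section-to-atlas mapping, G. As a check, each point's true position s on the nearest section should map back within 30 µm.

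Next, run your workflow exactly as usual, letting it search for the cutting angle and planes, to get T. Give her the unregistered virtual specimen and several real ones, withholding transforms and results. She should decide for herself which section gets each mark, h.

Compute |G(h) − a| for the embryologist, |T(s) − G(s)| for the algorithm and |T(h) − a| for the combination. Use 3D voxel distances multiplied by 15 µm. Publish those three distributions with each real embryo's distances, stating that the latter include both sources.

Where real distances resemble her simulated error, her marks probably cannot resolve anything smaller. Where they are much greater, review overlays for misalignment or hard-to-identify anatomy. Please don't subtract her error, since the result would be noisy and mix different conditions. Also tell readers that the algorithm had an easy test, with identical anatomy, no tears and deformations it can model.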